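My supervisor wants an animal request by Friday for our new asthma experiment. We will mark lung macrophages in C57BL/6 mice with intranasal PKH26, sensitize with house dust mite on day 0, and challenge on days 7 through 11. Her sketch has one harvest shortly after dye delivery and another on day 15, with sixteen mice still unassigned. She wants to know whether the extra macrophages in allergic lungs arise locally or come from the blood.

Our answer depends on red cells being macrophages while the population is expanding. Her two harvests miss that stretch. Dendritic cells can turn red temporarily during allergen challenge, perhaps by eating labeled cells, and could inflate our resident estimate even though both ends look fine.

The sixteen mice therefore go to days 8 and 12. Each day gets four with dye and mite, three with dye and saline, and one with mite alone to define autofluorescence. Day 8 should catch the macrophage surge, and day 12 its decline. These dates are educated guesses from thin evidence in another strain, so I want both before believing a negative.

Next comes the panel, which stays identical throughout. I need alveolar macrophages, interstitial macrophages, monocytes, eosinophils, neutrophils and, above all, a dendritic cell gate. The other non-macrophages can stay dark while transfer is happening. CD11c, CD11b and MHCII won't distinguish dendritic cells from interstitial macrophages, so I'll draw that boundary on CD64 and MerTK with the dye channel hidden.

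My spreadsheet needs two columns per population: the number labeled, and that number over everything in the gate. If dendritic cells become scarcer on challenge, either column alone could fool me.

The early harvest supplies a separate baseline for each macrophage compartment. With 75 µl of 13 µM dye, I might see around four fifths labeled in both. I won't reject mice for interstitial labeling, although I'll add Siglec-F to see whether alveolar cells explain some of it. Afterward, growing numbers at an unchanged fraction would point to local division, which I'll check with Ki67. A shrinking fraction could mean either newcomers or diluted dye.

I'll accept specificity if the non-macrophage gates remain near control levels on both days. If dendritic cells are positive, I'll repeat the macrophage analysis with a stricter boundary and tell her that dye alone cannot establish residency.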